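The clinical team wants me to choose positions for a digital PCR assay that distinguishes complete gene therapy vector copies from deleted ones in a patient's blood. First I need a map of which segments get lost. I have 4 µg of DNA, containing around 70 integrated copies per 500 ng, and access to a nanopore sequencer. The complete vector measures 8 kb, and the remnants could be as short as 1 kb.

Probe placement depends on seeing long and short forms alike. Compounded efficiency guesses would push me toward fractionation, but they exaggerate short-product takeover in a purified, restarted PCR. After six pre-amplification cycles and two cycles adding molecular identifiers, I will run four ten-cycle long-range rounds, extending for ten minutes at 65°C. Between rounds, I will use 1.0× beads and pass 10 µl of the 30 µl eluate into fresh reagents. The whole size range should survive, though not necessarily in proportion. I will check deduplicated lengths against limiting dilution before choosing probes.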